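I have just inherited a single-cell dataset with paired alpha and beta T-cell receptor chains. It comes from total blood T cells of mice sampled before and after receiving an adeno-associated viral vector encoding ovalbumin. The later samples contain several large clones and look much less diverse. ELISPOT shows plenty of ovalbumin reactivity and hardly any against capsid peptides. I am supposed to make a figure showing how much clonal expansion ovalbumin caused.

Paired chains define my clones precisely, but they do not tell me what those clones recognize. These are total T cells, so anything in the injection could have expanded them. The capsid ELISPOT is little comfort, because it misses other cytokines and anything absent from the peptide pool, such as production residues. Vector alone might give nearly the same picture.

My first request must be for mice given an antigen-free vector, with matching manufacture, dose, route and timing, sequenced before and after on this instrument. I know of only slim evidence, from lentiviral vectors, so I cannot borrow a background value.

I will subsample to equal cell numbers, turn clone frequencies p into D = exp(−Σ p ln p), and plot each mouse's log10(D_after/D_before) by group. Ovalbumin gets credit only for the gap. I will also plot the fraction of cells in clones above 1% and V/J usage, which might differ even if diversity does not.

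Until then, my caption has to say that ovalbumin and vector responses are unresolved.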